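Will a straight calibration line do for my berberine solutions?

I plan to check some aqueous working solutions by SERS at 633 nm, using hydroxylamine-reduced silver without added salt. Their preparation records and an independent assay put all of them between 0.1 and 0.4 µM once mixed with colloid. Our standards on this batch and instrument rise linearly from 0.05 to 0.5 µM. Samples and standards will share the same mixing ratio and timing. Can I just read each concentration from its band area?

Yes. Berberine on this colloid becomes ambiguous when a sample could lie beyond the signal maximum near 1 µM, because the signal then drops and one intensity can match two concentrations. Your solutions are independently known to be at 0.1–0.4 µM, below that maximum and inside the range where your own standards are linear. Each area therefore has only one possible concentration, and extra dilutions would add nothing. Fit area against concentration, subtract the intercept from each sample's area, divide by the slope, and correct for the dilution into colloid.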